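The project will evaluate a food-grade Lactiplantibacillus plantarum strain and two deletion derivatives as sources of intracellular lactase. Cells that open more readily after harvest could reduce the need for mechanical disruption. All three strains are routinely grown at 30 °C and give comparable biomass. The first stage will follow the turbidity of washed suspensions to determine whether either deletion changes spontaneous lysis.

A conventional screen would accelerate lysis with Triton X-100, at the risk of making a useful derivative look ordinary, since detergent can override differences that depend on the membrane. A screen in buffer alone at 30 °C could also fail if hardly any cells open.

We will therefore use warming as a second stimulus, and make 37 °C without detergent a principal basis for comparison. Three independent cultures per strain will each supply four suspensions at OD600 0.7, covering 30 and 37 °C in the presence and absence of 0.05% Triton. The two warm treatments take priority if capacity is limited.

Turbidity will be logged every 15 minutes. After blank subtraction, percentage lysis equals the fall in OD divided by the initial OD, multiplied by 100. Each derivative will be compared with its parent under the same treatment, and advanced only if its advantage exceeds culture-to-culture variation and recurs on another day.

Evidence for this approach is limited to one family of lactococci. If 37 °C gives little lysis in this species, we will lengthen the incubation and pilot a moderately higher temperature. Lactase release will be verified directly.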